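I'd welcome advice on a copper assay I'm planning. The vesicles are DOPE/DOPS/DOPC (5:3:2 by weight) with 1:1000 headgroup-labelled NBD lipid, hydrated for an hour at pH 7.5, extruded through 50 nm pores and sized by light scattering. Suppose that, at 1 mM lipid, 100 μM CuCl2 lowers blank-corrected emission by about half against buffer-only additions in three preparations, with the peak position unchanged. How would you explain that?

Copper is most likely binding to the vesicle surface and quenching nearby NBD. Phosphatidylserine attracts Cu2+ electrostatically and coordinates it through its amine and carboxylate groups, with a possible contribution from PE. Your vesicles supply roughly 300 μM PS, about half facing outward, so they can concentrate much of the added copper beside the labelled headgroups. There, paramagnetic Cu2+ quenches by short-range electron or energy transfer. The unchanged peak fits this, since the remaining emitters experience much the same polarity. Copper at 100 μM absorbs far too weakly at NBD wavelengths to halve the signal by filtering. The surviving emission plausibly comes largely from inner-leaflet dye, which copper cannot readily reach.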